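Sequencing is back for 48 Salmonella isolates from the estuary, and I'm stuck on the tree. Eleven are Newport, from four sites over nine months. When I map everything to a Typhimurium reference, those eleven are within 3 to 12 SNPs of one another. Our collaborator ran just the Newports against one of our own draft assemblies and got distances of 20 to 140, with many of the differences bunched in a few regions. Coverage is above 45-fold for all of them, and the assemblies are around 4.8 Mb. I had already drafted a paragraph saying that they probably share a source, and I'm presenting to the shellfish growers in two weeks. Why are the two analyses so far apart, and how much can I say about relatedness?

Most likely your collaborator's distances are inflated by prophages, recombination or repeats, while yours are somewhat too low. Bunched SNPs are the clue, because ordinary mutations scatter around the chromosome, whereas one phage swap or mismapped repeat can add dozens in one place. Mapping to Typhimurium misses anything specific to Newport, and keeping only positions called in all 48 isolates shrinks the comparison further. Your coverage and assembly sizes look fine.

I'd rerun the eleven alone against a closed Newport genome of the same sequence type, since Newport contains several distant lineages. Failing that, use your best draft without its short contigs. Call SNPs with Snippy, exclude plasmids, mask prophages and repeats, and run Gubbins on the whole-genome alignment before building the tree and distance matrix. That should take a day or two.

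The quickest check is to have your collaborator see what those dense regions encode and recount without them. Also map the reference isolate's own reads back to its draft, as any SNPs there point to assembly or mapping errors.

If the cleaned distances fall within about 20 SNPs and the isolates form one well-supported group, you can call them closely related. If many scattered differences remain, describe separate clusters. Compare them with public genomes in NCBI Pathogen Detection too, because equally close isolates from distant places would weaken the case for a local source.

I'd hold back the shared-source paragraph for now. Even near-identical isolates could reflect one continuing input, persistence in sediment, or a widespread strain arriving by several routes. If the cluster holds, you could tell the growers: "We found closely related Salmonella Newport at four sites over nine months. This suggests a strain that persists or keeps entering the estuary, but we have not identified its source." If it's unresolved by then, report where and when you found Newport and say that relatedness is still being assessed.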